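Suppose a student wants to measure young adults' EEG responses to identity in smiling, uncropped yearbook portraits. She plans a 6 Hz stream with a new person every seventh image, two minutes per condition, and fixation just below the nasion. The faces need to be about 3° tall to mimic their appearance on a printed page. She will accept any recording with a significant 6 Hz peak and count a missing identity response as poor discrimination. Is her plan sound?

**1. What would a quick reading of her results get wrong?**

It could present ordinary observers as poor discriminators. With cropped, neutral faces, a height of 3° weakens the identity response so much that most young adults reach significance at only some fixation positions in two minutes. The 6 Hz response almost always survives, so her quality check would not reveal the loss. Smiling, uncropped portraits probably suffer too, but she needs to test that. A miss also wouldn't tell her why it occurred: small faces may hide fine detail, or may give a weaker scalp signal despite intact discrimination.

**2. How can she find out whether her size works?**

If size were unimportant, she could simply use about 7–12°, since detection with cropped faces levels off near 6.7°. Because she needs small portraits, she should pilot them in 8–10 people, interleaving four one-minute trials at 3° with four at 8.5°.

For each person and size, she pools the occipitotemporal electrodes and sums the first nine harmonics of 6/7 Hz except the seventh. Subtracting the mean of neighboring frequency bins gives the corrected amplitude. Dividing that by the bins' standard deviation gives z, which must exceed 1.64. She does this with two trials and again with all four.

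**3. What should she decide from the pilot?**

Similar amplitudes and individual z-scores at both sizes justify keeping 3°. If the small faces give clearly lower values, she should enlarge them, or record longer if four trials recover responses that two miss. Anyone who later fails should be retested and, on failing again, recorded twice at each of several other fixation positions before being judged. She should hold the main study until the pilot has settled size and duration.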